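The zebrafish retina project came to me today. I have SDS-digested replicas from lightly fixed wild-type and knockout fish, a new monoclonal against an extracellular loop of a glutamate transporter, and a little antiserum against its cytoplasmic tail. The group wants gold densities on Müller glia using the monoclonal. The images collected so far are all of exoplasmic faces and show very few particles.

Reporting low abundance now could mean mistaking the wrong face for an empty membrane. Immunogens can mislead: K57/1, raised against an extracellular Kv4.2 loop, specifically labels the protoplasmic face in aldehyde-fixed rodent brain. That is a lone, qualitative precedent and cannot predict my monoclonal's behavior, so I have to look.

I will image both faces in both genotypes and run the tail antiserum alongside. If protoplasmic gold follows the antiserum's distribution and is lost in knockouts, I will count it as real. My densities will come from whichever face proves specifically labeled.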